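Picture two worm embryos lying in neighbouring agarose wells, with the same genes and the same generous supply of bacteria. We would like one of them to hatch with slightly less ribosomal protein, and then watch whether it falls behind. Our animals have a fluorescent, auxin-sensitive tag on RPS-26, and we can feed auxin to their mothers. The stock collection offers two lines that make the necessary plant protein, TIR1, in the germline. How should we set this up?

Your biggest decision is which line to order. Take *sun-1p*, which is also active in early embryos. The other, *gld-1p*, can leave offspring untouched even at one millimolar auxin. Perhaps maturing oocytes replace the protein, but that is unsettled, and the evidence covers only this target, so check the hatchlings' fluorescence. Give *sun-1p* mothers 250 micromolar for twenty-four hours from L4. Expect their young to be only about a tenth dimmer than untreated ones. Then watch growth in the first six hours, because both protein and growth rate largely recover during L1.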